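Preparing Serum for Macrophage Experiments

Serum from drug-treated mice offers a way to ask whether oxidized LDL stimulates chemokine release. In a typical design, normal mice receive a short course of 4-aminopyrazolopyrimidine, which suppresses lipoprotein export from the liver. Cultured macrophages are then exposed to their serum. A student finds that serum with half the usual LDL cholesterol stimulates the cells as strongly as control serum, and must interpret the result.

Both cultures may have received the same dose of oxidized LDL. That dose depends on particle abundance multiplied by oxidation per particle, and the halved population can become about twice as oxidized.

Since this behavior is sparsely documented, test it directly. Dot-blot equal volumes of antioxidant-protected EDTA plasma from the donors with E06, which recognizes oxidized phospholipids. Judge depletion by signal per volume, because dividing by apolipoprotein B reveals only each particle's condition. Unless the decrease exceeds technical and control variability, withhold judgment and curb oxidation too, for instance with Nox2-deficient donors given drug or vehicle.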